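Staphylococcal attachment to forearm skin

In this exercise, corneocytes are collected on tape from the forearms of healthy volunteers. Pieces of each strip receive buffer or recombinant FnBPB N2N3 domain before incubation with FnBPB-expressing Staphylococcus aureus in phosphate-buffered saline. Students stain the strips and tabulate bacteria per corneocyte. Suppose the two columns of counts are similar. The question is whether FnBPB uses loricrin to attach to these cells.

Such counts can arise when the added domain hides loricrin but links to FnBPB on bacteria, replacing direct attachment with clumps despite the absence of added zinc. Repeat the assay with the domain of ClfB, another loricrin binder, and with ClfA as a negative control, each at 6 µM. Record the aggregated fraction beside every total. Inhibition by ClfB alone supports shared ligands, without singling out loricrin. The linking mechanism remains unconfirmed, and can be examined by comparing capture of FnBPB-positive and FnBPB-negative bacteria on immobilised FnBPB domain.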